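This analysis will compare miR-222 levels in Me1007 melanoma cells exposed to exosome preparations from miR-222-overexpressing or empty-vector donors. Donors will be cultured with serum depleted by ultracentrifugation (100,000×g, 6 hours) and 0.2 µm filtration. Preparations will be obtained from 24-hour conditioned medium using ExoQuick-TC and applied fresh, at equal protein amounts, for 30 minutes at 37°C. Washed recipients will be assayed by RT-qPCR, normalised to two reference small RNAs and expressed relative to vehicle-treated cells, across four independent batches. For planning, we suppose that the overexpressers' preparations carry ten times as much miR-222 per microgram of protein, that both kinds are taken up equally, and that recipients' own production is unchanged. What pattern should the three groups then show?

I first ask what polymer precipitation relies on. It is an old way of concentrating viruses and macromolecules by lowering their solubility, so it yields mainly exosomes only when they dominate the precipitable material. Medium containing depleted serum doesn't fully meet that condition. I would expect some serum protein, lipoprotein and aggregates, and perhaps a different size distribution from an ultracentrifuged pellet. To erase the predicted difference, though, that would have to make delivery from the overexpressers' preparations about tenfold less efficient. Both are prepared identically, the enrichment is already defined per microgram of protein, and uptake is assumed equal. Impurity therefore limits my ability to credit exosomes specifically, but leaves the comparison intact.

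Next I consider what relative qPCR measures here, which is the recipients' own miR-222 plus whatever arrives. Thirty minutes is enough for binding and some uptake, and mature miRNA needs no further processing to be detected. Washing may leave surface-bound material, so I would call the signal cell-associated miR-222. The existing pool matters more, because it sets the size of the fold change. If the control preparation adds an amount x, expressed as a fraction of that pool, the three groups should read 1, 1 + x and 1 + 10x. Any residual serum miR-222 is already included in the stated cargo ratio.

I therefore expect the highest miR-222 in cells given the overexpressers' preparations, with empty-vector recipients at or somewhat above the vehicle value of 1. The increase over vehicle should be about ten times larger with the overexpressers' material, while the ratio between the two treated groups will be less than tenfold. Purely as illustrations, x = 0.1 gives 1, 1.1 and 2, whereas x = 0.5 gives 1, 1.5 and 6. The actual size depends on the delivered dose, and the empty-vector group may well be indistinguishable from vehicle.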